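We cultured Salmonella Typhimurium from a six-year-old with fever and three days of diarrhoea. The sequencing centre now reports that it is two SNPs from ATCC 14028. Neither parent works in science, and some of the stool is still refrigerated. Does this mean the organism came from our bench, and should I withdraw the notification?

Withdrawing it now could erase a real infection and hide its source. This lineage circulates in people, animals, food and water, and its core genome can match laboratory stocks exactly. Contamination, laboratory-acquired infection and community acquisition all remain possible.

First, establish whether and when each laboratory handling the specimen used ATCC 14028. Its absence makes contamination unlikely, whereas simultaneous manual work raises suspicion. Send fresh stool to an independent laboratory, or at least reculture the original. Resequencing cannot exclude earlier contamination.

Compare the whole assembly, cleared of contaminating and control DNA, with the reference and its neighbours. Engineered markers indicate laboratory origin, and new natural plasmids or prophages favour outside circulation. Usually neither appears, leaving the question open. Verify the neighbours' sources, dates and places, without linking cases on similarity alone.

Ask the family about food, animals and household contact with laboratories, practical classes or biological waste transport.

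Keep the child as a provisional case unless independent evidence shows contamination. Report: "This lineage occurs in laboratory stocks and real infections. The source is unresolved."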